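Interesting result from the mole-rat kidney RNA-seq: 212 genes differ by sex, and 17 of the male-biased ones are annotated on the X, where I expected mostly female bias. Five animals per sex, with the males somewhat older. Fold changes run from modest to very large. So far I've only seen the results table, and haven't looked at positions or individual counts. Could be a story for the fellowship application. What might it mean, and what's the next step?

The very large changes make me suspect Y transcripts being counted as X genes. If the reference lacks a Y, reads from genes such as Ddx3y, Kdm5d and Uty can land on their X counterparts. Alternatively, if the reference animal was male, some Y sequence may be misassembled into the X. The modest changes could well be real, since X inactivation evens out most dosage and hormones can bias kidney genes either way. Age or breeding status could also contribute.

Start by plotting the 17 genes' positions and each animal's normalised counts, confirming sexes with Xist. A tight cluster with essentially zero female counts suggests misplaced Y sequence. If DNA reads are available, look there for normalised female depth below about 30% of male depth, though mismapping can push true Y higher. Confirm by male-specific genomic PCR, and exclude Y genes from your X comparisons. Genes with known Y partners, expressed in both sexes but with male-only mismatches in the reads, suggest cross-mapping, so add Y transcripts, assembled from your males if necessary, and requantify. A cluster near the chromosome end, expressed in both sexes, may be pseudoautosomal.

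For the remainder, check that one or two animals aren't driving the result, and refit with age if the ranges overlap. Then test whether the X has more male-biased genes than expected from its share of expressed genes.

I'd hold the X story out of the fellowship until then. The first plots take an afternoon, and the wider sex differences may provide good preliminary data either way.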